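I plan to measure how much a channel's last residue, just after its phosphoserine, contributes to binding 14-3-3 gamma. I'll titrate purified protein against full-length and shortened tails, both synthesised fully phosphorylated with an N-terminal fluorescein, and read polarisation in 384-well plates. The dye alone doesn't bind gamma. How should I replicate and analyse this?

Sticky dye is the usual fear, and you have excluded it.

A lone deletion does invite overinterpretation, because one part can support two processes. Mutating a bacterial small RNA, for instance, can break two target contacts when only one was intended. In cells, your deletion can impair phosphorylation as well as binding, making a 3- to 23-fold weakening resemble a knockout. But that requires enzymes to set the phosphate level. Yours is fixed by synthesis, and your wells contain no kinase or phosphatase.

Go ahead with three independent dilution series, from 1 nM to 100 µM protein against 10 nM peptide, with both tails on each plate. Fit each curve, average the log Kd differences, and report the resulting ratio as the residue's contribution to binding.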